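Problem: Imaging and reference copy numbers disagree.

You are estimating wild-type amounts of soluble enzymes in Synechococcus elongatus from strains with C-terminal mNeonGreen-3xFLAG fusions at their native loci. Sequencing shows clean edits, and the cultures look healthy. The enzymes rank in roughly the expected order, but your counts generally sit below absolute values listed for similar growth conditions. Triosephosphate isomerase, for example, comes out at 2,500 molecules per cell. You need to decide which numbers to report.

The usual first response is to recalibrate the microscope or revise the maturation correction. If those were done properly, repeating them will not close the gap. The likely cause is that the cells contain less protein. In this organism, expect this fusion to reduce abundance by about half, even with a flawless edit and a housekeeping enzyme. A shared proportional loss preserves the ranking, which is why the order looks right.

To fix the estimates, work through these steps.

1. Confirm that the counts come from fully segregated, markerless cells, since a remaining cassette tends to raise brightness. Set aside Sec-exported proteins, whose fluorophores may fold poorly, and any fusion that mislocalizes or distorts the cell. The default below does not cover them.

2. Make the main correction: wild-type copies = tagged copies / r. Here r is the fraction of wild-type abundance that the tagged strain retains. Use 0.5 if it is unmeasured, so that 2,500 becomes about 5,000.

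3. State wide uncertainty, including the possibility of no loss. The factor has not been established across the proteome and should not be carried over to other organisms, tags or termini.

4. Where accuracy matters, determine r directly. Culture tagged and wild-type strains at the same time under identical conditions, with about four replicates apiece, and quantify shared native peptides in whole-cell lysates by mass spectrometry. For a large collection, test several unrelated proteins and use one factor only if they agree.

5. Scale samples to the bulk proteome, then examine binding partners. They can decline alongside the fusion, so unchanged stoichiometry does not prove normal abundance or flux.

6. Compare corrected counts with the untagged reference values again, looking for ratios near one. Check by western blot for free fluorophore, which makes counts too high.

If you need only a broad ranking, no correction is necessary.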